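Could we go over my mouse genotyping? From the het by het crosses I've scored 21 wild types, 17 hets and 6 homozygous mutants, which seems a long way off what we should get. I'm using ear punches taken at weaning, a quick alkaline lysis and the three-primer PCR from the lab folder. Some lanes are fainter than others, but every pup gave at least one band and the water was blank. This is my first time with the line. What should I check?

First check whether some hets are being scored as wild types. You'd expect 11:22:11, and your result is unlikely by chance (p is about 0.002). In a three-primer PCR the products compete, so a weak mutant band can vanish with crude lysate.

Rerun the 21 wild types with the wild-type and mutant primer pairs in separate tubes, including a known het and water. Add the parents too, and check the folder's primers and band sizes against the line's original protocol. For faint samples, try lysate diluted 1:5 to reduce inhibition. If mutant bands appear, retype everyone and keep the reactions separate.

Next, split the results by breeding pair. A supposed het parent that is really wild type gives half wild types, half hets and no mutants, which could also explain your totals. Confirm any suspect parent from a fresh punch and replace it if needed.

If the parents and calls hold up, some homozygotes may be dying before weaning, although that alone wouldn't explain having fewer hets than wild types. Compare litter sizes at birth and weaning, genotype any dead pups, and ask whether the line has known viability problems. I'd score another few litters before concluding that it's biological.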